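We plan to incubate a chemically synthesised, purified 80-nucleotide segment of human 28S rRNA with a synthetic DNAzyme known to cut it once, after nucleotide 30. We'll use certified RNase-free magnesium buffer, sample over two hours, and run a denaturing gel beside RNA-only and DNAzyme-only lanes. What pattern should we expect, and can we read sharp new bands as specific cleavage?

Stray RNase is everyone's first worry, but your RNA-only lane would reveal it in the substrate or buffer.

Reading mechanism from neat rRNA fragments does raise another question, because biological stocks can harbour extras that shape a result. Wheat deletion lines can keep an unseen chromosome fragment that puts markers in the wrong place. Likewise, Mycoplasma in drug-treated cultures can turn diffuse rRNA degradation into sharp bands, which is why those cultures need testing before interpretation. But that takes cells to infect, and neither your substrate nor your catalyst has ever been in one.

Expect the full-length band to fade as products of 30 and 50 nucleotides accumulate. Run the time course as planned, and read bands of those sizes, absent from both controls, as specific cleavage.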